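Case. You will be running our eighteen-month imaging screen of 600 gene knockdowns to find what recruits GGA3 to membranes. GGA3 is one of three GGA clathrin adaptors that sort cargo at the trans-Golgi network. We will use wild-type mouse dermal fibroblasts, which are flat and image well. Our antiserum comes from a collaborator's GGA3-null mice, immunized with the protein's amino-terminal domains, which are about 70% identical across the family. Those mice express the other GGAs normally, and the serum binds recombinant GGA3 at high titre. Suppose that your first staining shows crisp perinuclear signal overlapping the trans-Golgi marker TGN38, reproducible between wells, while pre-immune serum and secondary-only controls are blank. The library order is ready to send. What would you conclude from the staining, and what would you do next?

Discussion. I start with what went into the serum. The immunogen shares about 70% of its residues with GGA1 and GGA2, so my first worry is antibodies that recognize all three. But these mice grew up with both relatives and without GGA3. Tolerance should have removed or silenced many B cells against shared surfaces, steering the response towards those unique to GGA3. That makes this serum a better prospect than the sequence identity suggests.

How complete would that filtering be? GGAs are cytosolic, so developing B cells see little of them, and I know from general immunology that tolerance to such proteins can depend largely on absent T cell help. A surviving B cell that binds a shared surface could take up injected GGA3, present its foreign peptides and receive that help. Cross-reactive antibodies could therefore still reach my tube, and a high titre against GGA3 would not reveal them.

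Next the serum meets wild-type fibroblasts, where I expect all three proteins at the trans-Golgi. Could the anti-mouse secondary be lighting up mouse cells by itself? Its blank control rules that out, and the blank pre-immune serum disposes of pre-existing autoantibodies. Neither tests antibodies raised by immunization. Crispness, reproducibility and overlap with TGN38 would look the same whichever GGA I was seeing.

Then I knock down a gene needed only for GGA3 recruitment. GGA3 leaves the membrane, but any stained relatives stay, and I might score the well as unchanged. Shared recruitment factors could still score, so the screen would appear healthy while missing the hits I most want.

The collaborator's mice offer a direct test, costing weeks against eighteen months. I would stain their GGA3-null dermal fibroblasts beside wild-type cells, using the screen's fixation, dilution and imaging settings.

For now I conclude that the serum sees a trans-Golgi antigen, probably including GGA3, with a real but unproven risk of cross-reaction. I will hold the order for that comparison, send it if the perinuclear signal vanishes in null cells, and change the reagent if appreciable signal remains.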